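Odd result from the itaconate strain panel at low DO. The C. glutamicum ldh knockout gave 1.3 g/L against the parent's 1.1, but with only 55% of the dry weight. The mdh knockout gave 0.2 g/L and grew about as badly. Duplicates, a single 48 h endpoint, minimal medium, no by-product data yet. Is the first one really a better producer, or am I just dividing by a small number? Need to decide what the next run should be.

You can't call it a better producer yet. The ldh knockout makes about 2.1 times as much per gram of cells, but nearly all of that comes from the denominator, and duplicates can't reliably separate 1.3 from 1.1 g/L. It is still worth pursuing, since the mdh knockout grew equally badly and made little, so poor growth alone doesn't raise the ratio.

Next, I'd run the parent and ldh knockout with four independent cultures each, leaving out the mdh strain.

- Match starting OD and oxygen supply, and sample at about 0, 8, 16, 24, 32, 48 and 72 h.
- Measure dry weight, itaconate, glucose, lactate, succinate, acetate, pyruvate and pH. Run any saved supernatants now.
- Check ammonium, because nitrogen limitation favours itaconate production in this organism. If you titrate with ammonia, the strains may receive different amounts, so use KOH and equal nitrogen.
- If your medium lacks urea, also run both with 5 g/L, filter-sterilised. It can restore an ldh knockout's growth, possibly by supplying nitrogen or CO2, though extra nitrogen may cost you itaconate.

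Judge it on itaconate per glucose consumed and on production rate per biomass over each interval. A higher yield means carbon really is being redirected, while a similar final yield with less biomass offers little process benefit.

If growth recovers, compare both in fed-batch in that medium on titre, yield and volumetric productivity, expecting less than a 2.1-fold advantage. If the advantage holds but growth stays poor, grow both strains aerobically and switch to low oxygen at equal biomass. That also removes the denominator problem.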